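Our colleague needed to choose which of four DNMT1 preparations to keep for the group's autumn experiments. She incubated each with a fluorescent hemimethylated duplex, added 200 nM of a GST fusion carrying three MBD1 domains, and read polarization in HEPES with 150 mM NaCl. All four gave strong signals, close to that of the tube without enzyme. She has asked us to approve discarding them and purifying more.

Keep the preparations, because this readout cannot establish inactivity. At 150 mM NaCl, tandem MBD1 binds substrate and product almost equally, probably through nonspecific electrostatic attraction. Whether competitor DNA would help is untested. She should repeat the reactions without NaCl, then add an equal volume of 3 µM fusion in 800 mM NaCl. The resulting 400 mM salt makes binding selective, while 1.5 µM protein compensates for weaker affinity. Results differ between laboratories, so she must confirm that hemimethylated and fully methylated standards separate before judging any preparation.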